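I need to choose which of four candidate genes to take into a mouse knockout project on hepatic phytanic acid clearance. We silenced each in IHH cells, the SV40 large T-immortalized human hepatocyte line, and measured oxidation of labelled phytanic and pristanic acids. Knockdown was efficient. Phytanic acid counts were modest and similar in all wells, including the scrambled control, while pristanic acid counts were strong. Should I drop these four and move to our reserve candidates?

Keep all four for now, because this experiment probably had almost no α-oxidation to lose. IHH cells lack PEX7, the receptor that brings proteins with peroxisomal targeting signal 2 (PTS2), including phytanoyl-CoA hydroxylase, into peroxisomes. Pristanic acid β-oxidation and catalase import are spared, so neither vouches for your baseline.

1. Move the experiment to HepG2 cells. This is the change that matters most.
2. Stain both lines for catalase and peroxisomal thiolase. Both proteins should be punctate in HepG2. Diffuse thiolase with punctate catalase in IHH indicates selective failure of PTS2 import. The evidence for this defect comes from one stock, so check yours, but assume it is affected meanwhile.
3. Repeat the knockdowns in HepG2, reporting both oxidation rates in pmol per hour per mg protein. Run untreated IHH alongside, since percentages of a scrambled control conceal a deficient starting rate.
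4. Favour genes whose silencing reproducibly lowers α-oxidation while sparing β-oxidation and viability, and confirm with a second siRNA.

Commit to a mouse only once you have that ranking.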